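Seeing a strong signal for total fusion protein, a hasty reader would declare a refrigerated sample of respiratory syncytial virus antigen unchanged. In fact the protein spontaneously and permanently switches shape. Within days little of the initial form remains, although an antibody that recognises both shapes still binds.

Mouse blood waiting on ice can deceive too. Its arginine falls and its ornithine rises, with the sum roughly steady, probably because the enzyme arginase remains at work. In each case the total survives while an unarrested process changes the form.

Exercise.

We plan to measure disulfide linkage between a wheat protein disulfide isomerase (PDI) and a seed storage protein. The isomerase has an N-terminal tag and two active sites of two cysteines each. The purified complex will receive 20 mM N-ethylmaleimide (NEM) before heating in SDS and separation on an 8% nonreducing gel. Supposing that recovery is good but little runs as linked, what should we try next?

Solution. Good recovery again vouches only for the total. The linked complex is the initial form, separate chains are the product, and the converting agent would be the active site's resolving cysteine. In human PDI bound to its oxidase, that residue is probably shielded from NEM and breaks the link once unfolding begins. Wheat PDI may do likewise, making covalent partners look noncovalent. Unlike the storage losses, this would not be cured by prompt handling, and stronger or longer blocking is unlikely to help.

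Check instead whether the partners remain near 1:1 after size exclusion, using a reducing gel. Then substitute alanine for the resolving cysteine, one site at a time, and repeat the assay. Look for a large gain in a band that migrates like the wild-type adduct, because the wrong mutation can trap an unnatural species. Report stoichiometry and mutant linkage, and label the wild-type value a lower bound.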